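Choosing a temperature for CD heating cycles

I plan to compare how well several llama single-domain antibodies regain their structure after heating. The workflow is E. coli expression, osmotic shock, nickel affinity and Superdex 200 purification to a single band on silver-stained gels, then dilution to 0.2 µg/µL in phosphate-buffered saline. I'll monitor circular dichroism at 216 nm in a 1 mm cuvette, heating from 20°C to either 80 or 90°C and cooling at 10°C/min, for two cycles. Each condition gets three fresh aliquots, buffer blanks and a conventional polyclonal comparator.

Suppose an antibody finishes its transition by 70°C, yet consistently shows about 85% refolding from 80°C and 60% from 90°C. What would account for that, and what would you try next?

An antibody that finishes its transition by 70°C is unfolded at both endpoints, so the difference must arise from what happens to it afterward. At 10°C/min, the 80°C cycle spends about two minutes above 70°C, while the 90°C cycle spends four and runs hotter. Unfolded chains can aggregate or suffer chemical damage, including deamidation and disulfide breakdown, and these processes generally accelerate with heat. As a rough first-order estimate, doubling the time alone would lower recovery from 85% to 72%, and an average loss rate about 1.6 times higher would bring it to 60%.

Impurities or a heterogeneous preparation could in principle depress the apparent recovery. However, circular dichroism weights proteins roughly by their mass and structure, and a contaminant would have to supply about a quarter of the signal change while surviving 80°C but not 90°C. That is implausible after affinity and size-exclusion purification to a single silver-stained band. A gel could miss a misfolded or disulfide-deficient fraction, but that would more likely lower both recoveries than create this gap, since both conditions use the same stock.

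Fast cooling might also leave refolding unfinished, but both samples pass through the folding range at the same rate, so a simple kinetic lag should affect them similarly.

The likeliest explanation is therefore real, irreversible loss from the longer, hotter exposure of the unfolded protein. The next step is to use 80°C for the comparison, provided each antibody reaches its unfolded baseline, and to try 75°C for this one, keeping 90°C as a separate stress test. Holding at 80°C for increasing times would separate duration from temperature. Repeating the 90°C cycle at a severalfold lower concentration in a longer cuvette, with low-chloride buffer for both concentrations, would probe the mechanism: better recovery would indicate aggregation, while unchanged recovery would favor chemical damage or intramolecular misfolding.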